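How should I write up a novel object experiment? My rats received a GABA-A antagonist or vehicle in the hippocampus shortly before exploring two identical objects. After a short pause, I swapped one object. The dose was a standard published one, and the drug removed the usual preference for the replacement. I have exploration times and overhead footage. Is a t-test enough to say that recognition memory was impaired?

Go back to the footage first, because a t-test cannot tell you why preference vanished. With ventral picrotoxin, a supposedly subconvulsive 150 ng per side, or even 100 ng, can produce seizure-related signs in most animals without any aversive procedure. These emerge within 5–30 minutes, just when you are testing. Rats may also inspect the sample objects less, leaving less to remember.

Score every infused rat for wet dog shakes, facial twitching, wild running, clonic movements and postural loss. Exclude those that convulsed or explored for under 5 seconds in either phase, then ask whether milder signs track the deficit. Compare sample exploration and line crossings across treatments. Only then compare (novel − familiar)/(novel + familiar) between drug and vehicle.

If signs or reduced sampling accompany the effect, write "impaired novelty preference" and state those confounds. Ruling out nonconvulsive seizures takes electrophysiology.

Avoid arguing that your short pause bypasses the hippocampus, since dorsal inactivation can hurt performance after only a minute. The literature is mixed, so check with your own dose pilot and counterbalanced muscimol sessions.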